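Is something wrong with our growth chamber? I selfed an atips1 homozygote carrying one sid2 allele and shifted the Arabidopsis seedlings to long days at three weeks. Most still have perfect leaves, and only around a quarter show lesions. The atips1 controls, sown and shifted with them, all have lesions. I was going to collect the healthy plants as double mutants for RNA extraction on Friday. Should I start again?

Keep the plants, because your controls show that induction worked. Despite being recessive elsewhere, sid2 can block atips1 lesions when heterozygous, giving three healthy plants for each damaged one. Harvesting by appearance would make your "double mutant" sample about two thirds heterozygotes. This is documented for just one allele combination, so compare your counts with both 1:3 and 3:1 and genotype both groups before Friday. Damaged plants should carry no sid2 allele, and healthy ones should carry one or two. Extract your double-mutant RNA only from those with two.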